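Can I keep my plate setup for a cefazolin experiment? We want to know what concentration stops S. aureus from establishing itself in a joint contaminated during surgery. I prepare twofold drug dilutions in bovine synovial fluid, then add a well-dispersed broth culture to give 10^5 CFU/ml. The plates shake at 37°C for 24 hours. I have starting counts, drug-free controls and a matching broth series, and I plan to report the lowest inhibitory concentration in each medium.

Best answer: Yes, keep it. Dosing time needs calibrating when you model an established infection, because S. aureus shaken in drug-free synovial fluid forms microscopic aggregates in about 6 hours and visible clumps by about 9, and these may respond differently. Labs report mixed results, so you would check that timing yourself for a treatment experiment.

Your bacteria meet cefazolin at inoculation, so there is no preformed aggregate size to choose. That suits a prophylaxis question. Centrifuge the plates, confirm growth in the controls, and report both MICs as planned.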